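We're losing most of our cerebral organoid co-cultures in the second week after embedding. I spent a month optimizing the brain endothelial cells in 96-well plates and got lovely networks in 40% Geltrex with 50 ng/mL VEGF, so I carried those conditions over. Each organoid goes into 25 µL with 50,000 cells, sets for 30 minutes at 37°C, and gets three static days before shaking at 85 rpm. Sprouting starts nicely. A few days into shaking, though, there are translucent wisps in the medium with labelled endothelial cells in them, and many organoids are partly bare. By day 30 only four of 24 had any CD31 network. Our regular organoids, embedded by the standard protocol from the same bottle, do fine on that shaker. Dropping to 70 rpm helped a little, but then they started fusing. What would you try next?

My best bet is that 40% Geltrex is too weak for shaking. The wisps are probably gel tearing away with your endothelial cells, while standard drops survive the same shaker.

Pellet the cells and mix 50,000 in 5 µL with 20 µL of cold Geltrex per organoid, giving 80%. Keep the VEGF, set for 45 minutes, and return to 85 rpm. Expect little networking in the gel itself. The drop is a temporary carrier, and as it degrades and the organoid expands, the cells reach the tissue and connect there.

Lots vary, so compare 70%, 80% and 90% on shaken organoids, scoring intact drops and CD31 on the tissue. Around 60%, drops break easily, while nearly undiluted gel tends to give sparse, discontinuous vessels. If strong drops still shred but cell-free ones hold, suspect digestion or contraction and halve the cell number.

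If networks on the organoids stay poor, let the cells attach overnight in low-attachment U-bottom wells, then embed by your standard protocol.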